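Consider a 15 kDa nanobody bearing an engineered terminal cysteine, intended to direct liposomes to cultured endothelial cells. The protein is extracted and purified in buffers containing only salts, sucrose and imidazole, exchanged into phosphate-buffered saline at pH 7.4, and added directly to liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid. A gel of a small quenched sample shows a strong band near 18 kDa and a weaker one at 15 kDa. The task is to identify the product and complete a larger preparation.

The straightforward reading is correct here: the upper band is nanobody carrying one lipid, and the lower band is uncoupled protein.

Extra anchors become a concern when a nanobody is reduced before coupling. About 200-fold TCEP for 15 minutes at room temperature can apparently open its buried disulfide, and a surface rich in maleimide can then capture all three thiols. This protein never met a reducing agent. Its internal cysteines remain paired, so there is no reason to reformulate the liposomes. The work proceeds in the ordinary way.

First, estimate the attachment number as (conjugate mass − free protein mass) / PEG-lipid mass. Here, (18 − 15) / 3 equals one. Three lipids would place the band near 24 kDa, and a nanobody dimer would run near 30 kDa. These assignments are approximate, so mass spectrometry is appropriate when an exact count is required.

Second, set up the larger reaction with freshly purified protein, because terminal thiols oxidize during storage. Retain the same lipid composition and protein loading. Ratios of 12–500 maleimides per nanobody are workable, although efficiency falls at the highest protein loadings.

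Third, incubate at pH 7.4 for 2 hours at room temperature and then overnight at 4 °C. Add a 100-fold excess of cysteine over maleimide to cap the remaining reactive groups.

Fourth, run a sample on SDS-PAGE alongside the starting protein. Calculate efficiency from the band intensities as conjugated / (conjugated + free), and confirm that the 18 kDa species still accounts for the conjugate. This sample must be taken before purification, which removes the evidence of incomplete coupling.

Finally, dialyze away the free nanobody and test the liposomes on cells. They should bind receptor-positive cells more strongly than receptor-negative cells, and excess free nanobody should suppress that binding. A preparation that passes these checks is ready for use.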